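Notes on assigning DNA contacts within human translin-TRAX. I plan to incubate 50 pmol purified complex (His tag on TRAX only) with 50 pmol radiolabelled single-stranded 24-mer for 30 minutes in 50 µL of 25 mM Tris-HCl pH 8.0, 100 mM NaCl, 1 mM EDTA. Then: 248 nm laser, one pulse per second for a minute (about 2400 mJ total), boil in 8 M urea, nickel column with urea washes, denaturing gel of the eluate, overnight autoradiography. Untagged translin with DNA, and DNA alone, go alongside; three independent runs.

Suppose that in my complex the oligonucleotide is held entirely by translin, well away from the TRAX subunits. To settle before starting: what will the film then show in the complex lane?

Follow the oligonucleotide through the experiment. For thirty minutes it settles onto translin, with both partners at 1 µM. Each pulse then excites its bases, which react with whatever they are touching or relax within picoseconds to microseconds. Could a free strand attach to TRAX by chance? At this concentration, encounters with protein are roughly a millisecond or more apart, and few would be productive. Collisions should therefore contribute very little compared with sustained contact.

Between pulses the complex has a second to cool. Even complete absorption of 2.4 J would warm 50 µL by only about 11 °C, and the sample will absorb just a fraction, so melting followed by rebinding to TRAX is unlikely. The dose can damage protein, however, and might join some translin to TRAX. A molecule carrying both that link and a DNA crosslink would be retained on nickel, but it needs two low-yield events and would run at roughly 70 kDa or above.

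Next the DNA is boiled in 8 M urea. It stays covalently attached to its translin, while that subunit unfolds and parts from TRAX. The urea washes keep them apart, so the labelled translin, which has no tag, leaves with the free DNA. Some could stick to the resin, but your untagged translin control will reveal that, and it should be slight. Unlabelled TRAX stays bound and is eluted.

The complex lane should therefore be essentially blank, like the two controls, with no band at the TRAX–DNA position of roughly 40–45 kDa. An overnight exposure might show traces of carry-over or slowly migrating material, neither of which would indicate TRAX contact. Run the input and flow-through too, where translin–DNA should appear at roughly 35 kDa, and stain the eluate for TRAX. Together these will show that crosslinking and recovery worked despite the empty lane.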